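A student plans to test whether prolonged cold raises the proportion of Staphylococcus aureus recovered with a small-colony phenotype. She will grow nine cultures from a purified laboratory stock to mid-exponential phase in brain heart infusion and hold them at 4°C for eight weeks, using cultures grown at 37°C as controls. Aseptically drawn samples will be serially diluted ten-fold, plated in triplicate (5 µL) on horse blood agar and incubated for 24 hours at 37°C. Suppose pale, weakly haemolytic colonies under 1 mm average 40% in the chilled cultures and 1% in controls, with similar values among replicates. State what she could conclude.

Between flask and colony count, cells could be joined by outsiders, die or recover slowly. Contaminants could form tiny pale colonies, but they would have to reach about 40% of the count consistently across replicate cultures, against a dense S. aureus inoculum. With purified stock and aseptic sampling, that is unlikely, and identifying a few colonies would readily confirm the species.

During storage, ordinary cells might die faster than existing small-colony cells. Moving from 1% to 40% this way requires roughly a 66-fold survival advantage, which is possible over eight weeks if total viability falls sharply. On the plate, chilled cells may also start dividing late and so look small and weakly haemolytic at 24 hours. Either could contribute substantially, but both are ways in which cold changes the recovered phenotype, which is what she set out to measure.

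She could conclude that prolonged holding at 4°C raised the proportion of recovered S. aureus showing a small-colony phenotype under these plating conditions, from about 1% to 40%. This would not establish stable genetic variants or distinguish induction from selective survival. Longer incubation, subculture and absolute viable counts would address those further questions.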